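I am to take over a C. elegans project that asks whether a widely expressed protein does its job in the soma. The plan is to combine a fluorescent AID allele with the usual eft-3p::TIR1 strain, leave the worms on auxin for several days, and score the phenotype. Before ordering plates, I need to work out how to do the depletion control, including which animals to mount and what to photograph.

A knockdown tells me where a protein acts only if the other candidate tissues still have it. After days on auxin, this driver can empty the germ line along with the soma. A little TIR1 expression in germ cells is the probable reason, but that isn't settled. Since different labs get different results, I can't borrow anyone's reassurance, and photographing only somatic cells would miss the problem.

I'll therefore mount four groups at my scoring stage. Two are the experimental strain with and without the full auxin course. The third has the tag but no TIR1, to reveal any loss that the driver causes unaided. The fourth has only the driver and an independent gonad marker, for background. With that marker in every group, I'll focus midway through the gonad, average three distal patches and subtract background. I'll confirm somatic depletion too.

If the germ cells stay bright, I'll continue and report it. If they dim or are unreadable, I'll add sun-1p::TIR1 and a single-tissue driver, check their germ cells, and hold off on saying "somatic".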